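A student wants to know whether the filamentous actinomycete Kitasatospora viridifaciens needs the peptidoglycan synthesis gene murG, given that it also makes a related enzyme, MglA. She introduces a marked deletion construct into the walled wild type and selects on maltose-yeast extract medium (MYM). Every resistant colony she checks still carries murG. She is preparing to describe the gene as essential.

**Does her screen establish essentiality?**

No. Even with a backup enzyme, a wall mutant can be unrecoverable on a medium that supports it normally once it is established.

**What should she change?**

She should select, restreak and screen on L-phase medium (LPMA), which contains 20% sucrose and permits recovery of this deletion. Why it helps is unresolved, and a parallel MYM selection checks the effect.

**When should the mutants go onto MYM?**

She should move them as soon as sensitive PCR shows no intact murG, because prolonged osmotic stress can select wall-free variants.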